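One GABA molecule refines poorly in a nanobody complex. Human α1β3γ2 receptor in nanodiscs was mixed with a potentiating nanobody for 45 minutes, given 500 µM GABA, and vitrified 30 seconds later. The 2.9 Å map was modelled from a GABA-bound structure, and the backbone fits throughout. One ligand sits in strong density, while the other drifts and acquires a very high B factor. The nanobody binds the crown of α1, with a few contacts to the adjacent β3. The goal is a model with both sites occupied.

The drifting ligand may be absent from most particles. A potentiator given a head start can apparently tilt a subunit it contacts and shut that subunit's pocket before GABA enters. The backbone then looks agonist-bound, so a good template fit proves nothing about the contents.

To diagnose this, delete both copied ligands and work from a map refined without symmetry. Determine whether the contacted β3 supplies loop C to the troublesome site. Contour the map to show strong GABA density at the other site, then examine the suspect pocket at that threshold, making sure its side chains are comparably clear. Assess lid closure separately, using agonist-bound and antagonist-bound references.

The main remedy is to reverse the additions. Preincubate with 500 µM GABA, add nanobody while maintaining that concentration, and record the times. Density that appears only in this sample supports kinetic exclusion in the original. If neither sample shows it, examine competition, negative cooperativity and local resolution.

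The mechanism is not firmly established. Leave the unsupported ligand out of the original model, and note that low occupancy remains possible.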